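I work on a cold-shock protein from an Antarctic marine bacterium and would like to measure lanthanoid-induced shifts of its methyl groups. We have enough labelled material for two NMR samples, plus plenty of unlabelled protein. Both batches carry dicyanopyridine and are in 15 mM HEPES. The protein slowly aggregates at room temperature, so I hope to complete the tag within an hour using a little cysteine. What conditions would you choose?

Use 0.5 M cysteine plus 300 mM NaCl for 30 minutes at 25 °C. The remaining components are 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, with everything adjusted to pH 7.5.

Your one-hour limit makes both the salt and the high dose important. A little cysteine works for some cyanopyridines, but here it would probably achieve nothing in your buffer, even by morning. Salt alone would take you only as far as the single adduct.

Rehearse with unlabelled material and follow the intact mass. Each nitrile that reacts adds 104 Da, and you need two. If the protein dislikes the mixture, run time courses at several NaCl and cysteine levels and choose the gentlest that finishes. Expect stalling below about 100 mM cysteine. The salt requirement is known only qualitatively, so I cannot promise a lower limit.

Then process the labelled batch, confirm its mass, and only afterwards restore your HEPES buffer. Aim for 0.6 metal ions per tag, including the tag's 6850 M⁻¹ cm⁻¹ in your 280 nm concentration calculation.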